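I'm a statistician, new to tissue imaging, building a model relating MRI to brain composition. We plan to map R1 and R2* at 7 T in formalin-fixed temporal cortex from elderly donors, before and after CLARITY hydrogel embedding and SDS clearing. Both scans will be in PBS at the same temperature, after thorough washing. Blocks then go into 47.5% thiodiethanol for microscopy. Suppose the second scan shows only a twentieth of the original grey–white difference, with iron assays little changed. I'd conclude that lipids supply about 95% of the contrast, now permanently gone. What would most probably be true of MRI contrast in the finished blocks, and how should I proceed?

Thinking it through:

Most people would expect the finished blocks to stay nearly featureless. Myelin lipids drive much of the contrast, and extracted lipid cannot return. Is the measured drop itself suspect? Matched buffer, matched temperature and thorough washing make residual fixative or SDS unlikely explanations. The assays argue against major iron loss.

Could contrast come back without the lipid? I notice that the second scan is in PBS, but the finished blocks are in thiodiethanol. Relaxation depends on how the liquid interacts with what remains. Most protein and apparently most iron are still there, unevenly distributed between grey and white matter.

Why might they show so little in PBS? Clearing removes membrane barriers and usually swells the tissue. Protein and iron are diluted, and water moves freely past them. What changes in 47.5% thiodiethanol? Swollen tissue tends to shrink back. The liquid is more viscous, so molecular motion slows. Its hydroxyl protons also exchange with water. These changes could make the remaining protein and iron relax protons more effectively. A uniform solvent effect would only shift both tissues together. But an effect that scales with local composition would separate them again, and I find that more plausible.

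Does the 95% figure survive? Only as the fraction of contrast lost through processing, measured in PBS. In statistical terms, the treatment changes several predictors that interact. The loss is not lipid's additive share, and it may mean different things for R1 and R2*.

I therefore expect some grey and white matter contrast to reappear in the finished blocks. I am moderately confident of that, but cannot predict its size. Before calling the loss permanent, scan the same blocks a third time after full equilibration in thiodiethanol, at the same temperature. Use water selective acquisition, because the solvent's own protons can distort the fits. Then model each rate separately, with immersion medium interacting with tissue type.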